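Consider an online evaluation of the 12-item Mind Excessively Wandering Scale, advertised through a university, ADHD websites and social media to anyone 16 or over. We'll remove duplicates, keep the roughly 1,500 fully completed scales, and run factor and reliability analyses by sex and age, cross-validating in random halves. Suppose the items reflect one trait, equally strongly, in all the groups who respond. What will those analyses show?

If I imagine this giving a wrong answer despite agreement between the random halves, I need something that happened before the split, since both halves would inherit it. Keeping only complete scales is one candidate. If completion depends on sex or age, the retained sample will have a skewed demographic makeup. But that mainly changes group sizes, and the analyses are run by group, with the same item-trait relationship in each. To distort the structure, dropout would have to be substantial and strongly tied to the answers themselves, which seems unlikely with only 12 short items.

Recruitment is the other shared step. Mixing ADHD website visitors with university volunteers probably widens the spread of scores, which raises correlations and reliability. That could make coefficients differ somewhat between groups with different spreads, but a group would need a severely restricted range to obscure the common factor, and such broad advertising makes that unlikely.

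I therefore expect one dominant factor, similar loadings across sex and age, and similar reliability, probably high, with the pattern reproduced in both halves. Invariance tests should support equal loadings, with noisier estimates in the smallest age groups. Mean scores may still differ between groups without contradicting any of this.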